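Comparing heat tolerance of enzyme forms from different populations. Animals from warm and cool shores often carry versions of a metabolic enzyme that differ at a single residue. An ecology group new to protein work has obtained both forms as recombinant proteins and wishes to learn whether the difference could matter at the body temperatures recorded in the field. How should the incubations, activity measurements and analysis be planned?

Measure both how quickly each form is inactivated by heat and how well it works at field temperatures, since substrate binding can suffer well before an enzyme unfolds.

1. Establish an assay at 20 or 25°C with rates linear in time and enzyme amount. Use a buffer such as phosphate, whose pH changes little with temperature.
2. Heat both forms at the same concentration, around 0.1 mg/mL, for 15 minutes across 25 to 60°C in a thermocycler with a heated lid. Chill, spin and assay against unheated controls to find where half the activity is lost.
3. At three temperatures near that point, and at the field maximum, sample six or more times, covering the length of a low tide for the field treatment.
4. Measure initial rates at eight substrate concentrations, roughly 0.2 to 10 times Km, at four or five field temperatures. Check the temperature inside the cuvette.
5. Fit exponential decays for half-lives and Michaelis-Menten curves for Km and kcat. Report differences with confidence intervals, and test for an interaction between form and temperature.

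Run the forms side by side, ideally from three independent preparations each, because batch variation can mimic a single-residue effect.

A difference within recorded body temperatures supports ecological relevance, while one seen only above them is weaker evidence. Stability in buffer can differ from that in cells, where crowding by other large molecules favours aggregation. If the forms look equally stable, repeat step 2 with and without 30% (w/v) Ficoll 70, a crowding polymer, giving each its own unheated controls. This may expose a hidden difference, but it only approximates the cell, so confirm either result with tissue homogenates from genotyped animals.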